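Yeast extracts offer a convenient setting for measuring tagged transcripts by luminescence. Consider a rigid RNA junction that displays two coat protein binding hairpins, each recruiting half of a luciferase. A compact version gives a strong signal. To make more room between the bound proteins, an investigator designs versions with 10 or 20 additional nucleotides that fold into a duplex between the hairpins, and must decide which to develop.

The usual choice is the shorter insertion, since it keeps the halves closer and, at 33 degrees per nucleotide, seems to complete a turn. However, that twist belongs to a base pair, and this insertion spends two nucleotides on each pair.

Fold the complete tag, count the pairs added to the bright version, and allow 33 degrees and 0.28 nm for each. The shorter design gains about 165 degrees and 1.4 nm, and the longer about 330 degrees and 2.8 nm. Judge orientation before separation. A half turn can abolish complementation even when the proteins have flexible linkers, whereas added distance at the right angle tends only to weaken it. The 20-nucleotide design is therefore the better candidate.

These estimates are approximate and have support from only one scaffold family. Confirm them with a series covering at least 20 added nucleotides, read at equal RNA amounts against extract containing reporter alone. A dip followed by recovery points to orientation, provided the dark constructs fold correctly.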